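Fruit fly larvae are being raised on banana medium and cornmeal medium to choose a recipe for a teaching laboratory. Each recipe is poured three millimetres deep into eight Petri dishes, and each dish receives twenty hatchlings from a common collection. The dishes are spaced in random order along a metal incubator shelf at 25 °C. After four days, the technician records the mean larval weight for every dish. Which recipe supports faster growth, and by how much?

Weight follows W = W₀ exp(gt), where the average rate g depends on food and temperature. Microbes and larvae release heat, and for a given output per volume, conductive warming within a layer scales with depth squared. Deep substrates can therefore overheat at different times, requiring core readings throughout rearing.

At three millimetres, that warming is negligible, so both recipes share the shelf's temperature. Their common starting weight cancels, giving a growth difference of 100 × ln(W₁ / W₂) / 4 percent per day. Compare log weights using dishes as replicates, and attribute the difference to the recipe.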